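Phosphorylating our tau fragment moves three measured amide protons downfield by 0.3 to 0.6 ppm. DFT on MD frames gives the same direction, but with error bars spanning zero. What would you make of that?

I'd trust the measurement and call the calculation inconclusive. Downfield changes of that size are typical of amides hydrogen bonding to a phosphate, provided the samples' pH, salt and temperature match.

Calculated amide shifts can swing by 1 ppm between frames, so reaching a 0.1 ppm standard error on the difference takes roughly 200 independent frames per state. Check that your bars are standard errors, and first see whether those three amides contact the phosphate across replicate simulations. With few frames, frozen waters can bury the difference in scatter. This varies by system, so check by rerunning in continuum alone. Keep nearby waters for the full average, since continuum can exaggerate the change when phosphate replaces water at an amide.

The best test is an HSQC titration from about pH 4 to 7.5, kept cold to slow exchange. Shifts that grow as the phosphate becomes dianionic, near pH 6, together with less negative temperature coefficients, would support hydrogen bonding. Make sure you simulated the matching charge state.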